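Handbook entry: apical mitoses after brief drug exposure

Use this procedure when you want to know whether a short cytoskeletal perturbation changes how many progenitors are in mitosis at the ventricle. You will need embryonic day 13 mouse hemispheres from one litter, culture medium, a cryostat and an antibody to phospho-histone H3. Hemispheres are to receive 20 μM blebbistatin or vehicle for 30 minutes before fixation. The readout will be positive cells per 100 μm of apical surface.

1. Confirm the drug, because it determines whether raw density is a fair measure. Nocodazole at 10 μM lengthens the apical surface of day 13 cerebral wall slices some 1.2–1.3-fold, diluting mitoses by about 20%. That result is not uniform across labs, so nocodazole users should check landmark-to-landmark length and can multiply treated density by their treated-to-vehicle ratio. Brief exposure to 20 μM blebbistatin leaves apical endfeet essentially the same size, so this procedure needs no such step.

2. Cut sections of equal thickness at matched anatomical levels, since both thickness and region affect the count.

3. Count positive cells along the ventricle and measure the stretch you scored, following its contour. A straight line would underestimate a curved surface.

4. Divide the count by that length in micrometers and multiply by 100. Average the sections from each embryo, because they are not independent samples.

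5. Expect mitotic density to be essentially unchanged by this treatment. Since the surface keeps its size, test the raw blebbistatin values directly against vehicle.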